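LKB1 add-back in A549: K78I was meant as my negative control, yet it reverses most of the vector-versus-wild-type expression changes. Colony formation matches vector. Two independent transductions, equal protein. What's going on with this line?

Your line is probably fine. K78I is often called kinase-dead but appears to keep roughly a tenth of wild-type activity, which could shift sensitive transcripts without suppressing colonies. Overexpression would add to this, and both constructs may be far above endogenous levels. Treat K78I as partially active and use D194A, which lacks the magnesium-binding aspartate, as your negative control.

The quickest test is to blot phospho-AMPK Thr172 and phospho-ACC Ser79, with and without an hour of 2 mM phenformin. Signal above vector suggests activity remains. Before trusting a blank, check that you can detect 5% wild-type lysate diluted into vector lysate. Check SIK-regulated genes such as NR4A2 and PDE4D in your existing data too, since SIK signaling could recover without obvious AMPK activation. If those fall with K78I, suspect activity, whereas shared interferon or stress signatures suggest a transduction effect.

Less likely, the vector line is the outlier, through differences in viral load, selection or confluence. Compare all three with parental A549, and if vector stands apart, remake it with a neutral insert at matched titer.

Also sequence the plasmid and integrated insert, because two transductions from one prep would share any wild-type contamination. A complete swap is unlikely if wild type suppresses your colonies.

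For the next round, add D194A and express everything near endogenous levels, using low MOI or an inducible promoter. If D194A resembles vector but still localizes normally and binds STRAD and MO25, the expression changes probably need only a little activity. If both mutants reproduce them with no substrate phosphorylation, a kinase-independent function becomes credible. Until then, use vector and parentals as your reference.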